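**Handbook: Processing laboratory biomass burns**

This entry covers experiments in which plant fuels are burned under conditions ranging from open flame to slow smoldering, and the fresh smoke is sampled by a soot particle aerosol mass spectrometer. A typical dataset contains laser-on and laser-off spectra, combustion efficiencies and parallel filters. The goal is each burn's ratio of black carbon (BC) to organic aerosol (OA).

1. Resolve clusters up to C₂₅⁺, distinguishing C₅⁺ from the overlapping C₂H₄O₂⁺.

2. **End the BC sum at C₄⁺ for every burn.** Heavier clusters, chiefly C₅⁺, can make smoldering BC read about ten times too high. They probably arise from laser charring of organics, so neither better fitting nor laser-off subtraction removes them.

3. Scale C₁⁺ from C₃⁺ by the calibrant's ratio to avoid organic interference.

4. Divide the nitrate-equivalent C₁⁺–C₄⁺ sum by the product of collection efficiency and relative ionization efficiency. Calibrate on those four ions so that sample and standard match.

5. Take OA from the same laser-on intervals, because laser-off OA can inflate BC/OA.

6. Graph the C₅⁺–C₂₅⁺ share of cluster signal against combustion efficiency. A share near 90% with prominent C₅⁺ points to the artifact.

7. Compare restricted and full-sum ratios with thermal-optical elemental carbon divided by (1.8 × vapor-corrected organic carbon), because the cutoff has had little validation. Expect only the restricted ratio to agree during smoldering.

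Fullerene-rich samples need separate validation, since their large clusters are genuine refractory carbon.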